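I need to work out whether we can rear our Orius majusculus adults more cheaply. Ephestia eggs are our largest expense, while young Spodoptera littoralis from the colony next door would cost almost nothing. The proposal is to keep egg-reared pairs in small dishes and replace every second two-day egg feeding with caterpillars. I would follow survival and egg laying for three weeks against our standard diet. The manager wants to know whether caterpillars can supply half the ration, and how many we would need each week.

Ordinarily I would halve the consumption on a caterpillar-only diet, and credit the caterpillars if the bugs did well. Both moves would mislead me. Between egg feedings, these adults take roughly a third as many caterpillars per period as they otherwise would. And with no prey at all in the gaps, females survive three weeks about as well as fully fed ones and lay around two thirds as many eggs. A respectable result could owe nothing to caterpillars.

So I need four diets: continuous eggs, caterpillars only, eggs alternating with caterpillars, and eggs alternating with no prey. Caterpillars only is my worst case. In both alternating groups, I'll start half the pairs on eggs and half on the other phase.

I also need caterpillar dishes without bugs. Every caterpillar feeding gets the same surplus, and for two or three cycles I'll count what remains at each change. Provided losses on caterpillars alone clearly exceed those without bugs, I'll subtract that background and calculate removal per living bug per caterpillar period. Then I'll divide the alternating figure by the caterpillar-only figure.

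Half of that ratio is my first guess at relative intake, so 0.3 would mean about 15%. That shortcut hasn't been validated, and some missing caterpillars may go uneaten. Only a ratio near 1 would justify budgeting from the calendar.

Why would a bug pass up food for two days? Most likely it is living on reserves from the eggs and can afford to ignore a poorer meal. It could instead be avoiding moving prey that it never met during rearing. The counts serve me either way.

I'll recommend caterpillars only if they improve on the empty gaps, and size the supply from measured removal. If the empty-gap bugs survive and do just as well, I'll drop the caterpillars and cost out simply feeding eggs less often.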